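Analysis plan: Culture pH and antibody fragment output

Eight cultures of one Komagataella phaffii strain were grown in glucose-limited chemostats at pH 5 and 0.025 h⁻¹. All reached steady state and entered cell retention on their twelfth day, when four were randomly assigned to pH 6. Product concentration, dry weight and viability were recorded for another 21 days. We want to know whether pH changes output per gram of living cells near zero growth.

We will use a standard two-group comparison. Separate analyses would be needed if time in the slow chemostat had varied, since a longer stay can increase maintenance and reduce viability during retention. Every culture here had 7.2 volume changes before switching, so duration cannot explain a difference between groups.

For each vessel, we will divide total product formed, including that in the effluent, by the time integral of viable biomass. We will report the difference between group means with its 95% confidence interval and interpret it as the effect of pH.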